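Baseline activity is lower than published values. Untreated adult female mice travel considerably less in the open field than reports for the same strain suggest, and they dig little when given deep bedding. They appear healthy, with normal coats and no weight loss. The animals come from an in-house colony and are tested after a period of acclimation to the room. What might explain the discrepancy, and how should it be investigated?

The likeliest explanation is a difference in testing conditions, since published distances transfer poorly between laboratories. Low digging as well suggests that the mice are either sleepy or inhibited, rather than simply being tracked incorrectly.

- Time of day and lighting come first. Mice tested in the middle of the light phase, or under bright lamps, may do little. Try early in the dark phase under dim light, with acclimation fixed at 30 to 60 minutes.
- Handling or disturbance may cause freezing. Use tunnel handling, avoid cage change days, and check for noise and rat or disinfectant odours.
- The comparison may be unfair. Match arena size, duration, age and prior testing, and verify tracking by moving an object a known distance. For digging, use 5 cm of fine wood chip.
- The colony may differ genetically. Check the substrain and breeding records, since C57BL/6N mice, for example, are often less active than C57BL/6J.

Start with existing videos. Freezing from the outset suggests fear, normal exploration followed by settling suggests low arousal, and an abnormal gait warrants veterinary review.

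If adjusting conditions doesn't help, test about eight age-matched supplier females alongside yours after two weeks of settling in. Low activity in both implicates the setup, while a difference points to colony genetics or rearing. A stable lower baseline is fine provided it leaves room to detect your effect.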